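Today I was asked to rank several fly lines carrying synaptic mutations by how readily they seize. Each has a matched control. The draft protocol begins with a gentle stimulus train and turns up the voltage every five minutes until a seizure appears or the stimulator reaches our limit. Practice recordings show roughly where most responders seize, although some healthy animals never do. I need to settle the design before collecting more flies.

I cannot assume those quiet animals have high thresholds. The gentle opening trains might make them harder to seize, even after resting, and stronger protection in some lines would scramble my ranking. This effect is not well established, so I will look for it directly.

For every line and control, I will randomly allocate half the flies to the draft protocol and half to a start well above the usual seizure voltage, with the same upper limit. I will compare the percentages seizing under both, and call a line resistant at baseline only if it resists both.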